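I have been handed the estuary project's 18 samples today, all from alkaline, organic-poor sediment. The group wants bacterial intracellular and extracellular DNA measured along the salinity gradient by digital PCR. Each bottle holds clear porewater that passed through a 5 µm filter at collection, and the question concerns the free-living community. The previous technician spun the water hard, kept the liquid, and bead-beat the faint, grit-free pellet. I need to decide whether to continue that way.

The sediment labels make me pause over what goes into the bead tube. When grains are beaten along with cells, they can cost more DNA than their attached bacteria provide, perhaps by binding it or cushioning the cells. With whole sediment, I would wash cells off and use whole-cell spikes to compare lysis with and without solids. Reports on that effect conflict, so it needs checking for each material.

But these bottles contain filtered porewater, and the pellets have no grit. The matrix stayed in the estuary. Nor am I missing a target population, since nobody is asking about attached bacteria. Detachment washes and slow spins would only give me more chances to lose scarce cells.

I will keep the existing routine. I will spin at 10,000×g for 30 minutes at 4 °C, purify extracellular DNA from the supernatant without lysis, and bead-beat the entire pellet. My usual blank, whole-cell recovery control and dilution check will go alongside, and I will report copies per millilitre of filtered porewater.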